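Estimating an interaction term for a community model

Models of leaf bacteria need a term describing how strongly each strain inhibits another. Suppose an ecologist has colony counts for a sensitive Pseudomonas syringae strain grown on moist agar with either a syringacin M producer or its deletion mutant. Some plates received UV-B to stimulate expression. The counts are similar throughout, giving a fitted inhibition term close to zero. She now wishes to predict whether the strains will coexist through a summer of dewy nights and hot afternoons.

The inhibition term must be measured under conditions that let the bacteriocin reach its target. Stimulating expression is insufficient for syringacin M, which probably stays within intact cells. Desiccation liberates it, and its effect appears during subsequent growth. A term fitted on constantly moist agar may therefore predict coexistence wrongly.

To obtain a suitable estimate, grow each 1:1 mixture on filter discs for 16 hours at 28°C, using King's B plates overlaid with 0.5% agar containing 1 mM CaCl₂. Lift the discs off and hold them for 4 hours at room temperature and about 33% relative humidity. Place them, without rinsing, on fresh overlay plates, and count 48 hours after inoculation. Maintain a parallel moist series.

For each series, calculate S = log10(sensitive CFU with mutant / sensitive CFU with producer). Use the moist value for continuously wet periods and the dried value for one cycle of drying and recovery. Enter death from desiccation separately, using counts from the mutant mixture just before and after drying.

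Support comes from a single strain pair, so measure successive cycles before assuming that the effect compounds over a season.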